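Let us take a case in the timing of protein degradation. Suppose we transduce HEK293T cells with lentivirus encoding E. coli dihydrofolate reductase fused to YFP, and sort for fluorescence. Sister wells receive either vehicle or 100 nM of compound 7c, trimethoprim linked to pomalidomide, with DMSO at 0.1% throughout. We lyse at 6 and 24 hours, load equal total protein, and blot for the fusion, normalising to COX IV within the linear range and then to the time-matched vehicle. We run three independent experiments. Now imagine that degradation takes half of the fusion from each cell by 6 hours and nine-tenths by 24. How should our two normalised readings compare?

With equal protein loading and normalisation to COX IV, our blot reports fusion per unit of cellular material, and dividing by the time-matched vehicle gives the fraction remaining. We might wonder whether 7c kills cells or slows their growth, but fewer cells would simply give us less lysate, for which we already correct. To distort the ratio, it would have to change COX IV per cell substantially or selectively kill the brightest cells, and we have little reason to expect either from 100 nM for a day in HEK293T. We should therefore read about 0.5 at 6 hours and 0.1 at 24 hours, making the later reading roughly one-fifth of the earlier.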